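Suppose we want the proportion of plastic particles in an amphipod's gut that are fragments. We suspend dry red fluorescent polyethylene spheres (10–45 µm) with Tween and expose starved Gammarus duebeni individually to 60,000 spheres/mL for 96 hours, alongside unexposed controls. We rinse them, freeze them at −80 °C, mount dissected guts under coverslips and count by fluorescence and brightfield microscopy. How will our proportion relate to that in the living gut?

Let's start with what the microscope responds to. Fluorescence shows us dye, and brightfield shows whether that dye sits in a solid object of a given shape. So we should ask what could look like a red fragment if the gut held only intact spheres. Cuticle and food residue can fluoresce, but they are generally weak in the red beside these beads, and starvation removes most chlorophyll-bearing food. Our unexposed guts show that background directly. Any dye that leached into lipid should give a diffuse glow or rounded droplets, which we can distinguish from angular solids.

Next, could we be breaking the spheres ourselves? To matter, breakage needn't be common, since one sphere could yield many pieces, but it still needs a force. Tween only wets the surface and doesn't dissolve polyethylene. Cooling to −80 °C stiffens the polymer, but solid spheres this small hold no water to expand and develop almost no internal temperature gradient. A lowered coverslip puts a tiny load on a wet gut that is much thicker than the beads. Hard pressure could crush them, though we would expect flattened beads or pieces clustered in place. Ordinary handling should therefore contribute very little, as beads frozen and mounted in an unexposed gut would readily confirm.

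Finally, what could hide the signal? A 1 µm chip holds roughly a thousandth of the dye in a 10 µm sphere, so the tiniest pieces can be lost in tissue or glare. We should focus through the whole gut and state a minimum counted size.

Our proportion should therefore be a fair estimate of that in the living gut at 96 hours, for particles above that size. Preparation is unlikely to inflate it, and if we mean fragments of every size, it will err low because we miss the smallest.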